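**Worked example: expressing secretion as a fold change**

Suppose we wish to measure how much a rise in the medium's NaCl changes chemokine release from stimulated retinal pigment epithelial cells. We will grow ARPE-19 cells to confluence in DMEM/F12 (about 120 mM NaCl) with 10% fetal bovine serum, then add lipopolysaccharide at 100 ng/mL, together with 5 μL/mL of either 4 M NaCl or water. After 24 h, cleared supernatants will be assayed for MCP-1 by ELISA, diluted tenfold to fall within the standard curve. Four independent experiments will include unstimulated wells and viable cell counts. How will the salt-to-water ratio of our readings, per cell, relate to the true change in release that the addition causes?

The added salt travels with the supernatant into the ELISA, and ionic strength can affect antibody binding, so we should check how much arrives. Adding 5 μL/mL of 4 M stock raises NaCl by about 20 mM, from roughly 120 to 140 mM. After tenfold dilution, the two sets of samples differ by only 2 mM, against roughly 150 mM salt in a typical assay diluent. That is far too little to bias binding appreciably.

The cells experience a rise of roughly 40 mOsm/kg, which confluent cultures should tolerate well, and the viable counts account for any modest difference in number. The water control matches the 0.5% volume increase, and the common dilution factor cancels when we divide.

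Our fold change is therefore (MCP-1 per viable cell with salt) ÷ (MCP-1 per viable cell with water), calculated within each experiment and summarised as the geometric mean of the four. It should match the true fold change within ordinary experimental error. A ratio of 1.5, for example, would mean about 50% more MCP-1 released per cell over 24 h.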